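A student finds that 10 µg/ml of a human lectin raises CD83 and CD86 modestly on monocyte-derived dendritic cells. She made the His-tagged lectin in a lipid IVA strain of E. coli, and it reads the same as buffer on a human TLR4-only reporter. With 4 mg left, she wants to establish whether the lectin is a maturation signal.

**1. What should she do before interpreting the rise?**

She should clean the lectin with polymyxin B resin, which can strongly reduce bacterial stimulants that TLR4 assays miss. After dialysis into phosphate-buffered 150 mM NaCl, pH 7.4, she reserves an untreated sample. She mixes 3 mg at 1 mg/ml with 600 µl of resin, prewashed twice in endotoxin-free PBS, for 8 hours at room temperature. She then removes the beads, sterile-filters and remeasures. The conditions are only lightly tested, so a small stability and recovery check comes first.

**2. Which cells will show whether it worked?**

She needs CD14-rich monocytic reporters, such as THP-1 NF-κB cells with added TLR4, MD2 and CD14. Unsupplemented reporters can detect synthetic lipopeptide yet nearly miss these contaminants. She titrates both samples at equal protein concentrations, with buffer, ultrapure LPS and lipopeptide controls, seeking baseline signal at 10 µg/ml.

**3. Would continued maturation prove her idea?**

It would not, because some contamination may remain. She should confirm the effect with lectin expressed in mammalian cells.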